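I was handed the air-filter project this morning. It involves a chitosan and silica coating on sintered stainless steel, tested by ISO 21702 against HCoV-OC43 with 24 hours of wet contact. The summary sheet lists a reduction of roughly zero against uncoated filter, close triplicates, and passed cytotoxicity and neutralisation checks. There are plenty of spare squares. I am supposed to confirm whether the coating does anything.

Zero only tells me that it matches steel, and wet steel filter can itself take around four logs off OC43 in a day. I'll rerun with a time-zero baseline and three plastic dishes handled exactly like the squares. In log titres, baseline minus plastic gives decay, and plastic minus bare steel gives the metal's effect. If that effect is large, I'll dry 75 µL on each surface in the cabinet for about three hours and titrate. Provided steel then stays near plastic, I can credit bare minus coated to the coating.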